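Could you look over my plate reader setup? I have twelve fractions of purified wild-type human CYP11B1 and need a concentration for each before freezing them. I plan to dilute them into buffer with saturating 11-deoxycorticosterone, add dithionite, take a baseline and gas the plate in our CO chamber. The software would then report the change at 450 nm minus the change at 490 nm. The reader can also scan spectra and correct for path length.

Your plan will read low because dithionite only partly reduces CYP11B1, even with saturating substrate, and unreduced enzyme cannot bind CO. Replace the steroid with 5 mM Cymal-5, a detergent that permits full conversion. Scan absolute spectra against enzyme-free wells, checking for a peak near 448 nm without a leftover 392 nm band or a 420 nm bump. Then correct to a 1 cm path and calculate µM as (ΔA450 − ΔA490) × dilution / 0.091.

Alternatively, keep the saturating steroid, omit dithionite and CO, and use path-corrected A393 × dilution / 0.096.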